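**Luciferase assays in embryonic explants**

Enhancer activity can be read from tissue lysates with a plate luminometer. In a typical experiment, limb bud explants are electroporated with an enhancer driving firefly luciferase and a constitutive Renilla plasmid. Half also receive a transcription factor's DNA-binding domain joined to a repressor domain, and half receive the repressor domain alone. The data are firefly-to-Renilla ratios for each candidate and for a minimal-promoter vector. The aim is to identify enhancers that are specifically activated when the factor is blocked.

Specificity is judged against another working enhancer. A dominant-negative fusion may increase the output of many enhancers at once, and the repressor-only control does not cancel this effect. Renilla corrects for delivery but need not follow a rise in developmental enhancers. The minimal-promoter vector may give too little light to expose it.

Therefore, include a reference enhancer from an unrelated cell type of the limb bud, cloned into the same vector. It must read well above the blank, and the factor must not specifically govern the enhancer or its cell type. Assay it under both effectors beside the candidates, using about four biological replicates in each of two independent experiments. Then calculate:

F = mean normalized signal with fusion / mean normalized signal with repressor alone

S = F(candidate) / F(reference)

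A candidate is specifically upregulated when its increase is significant and S clearly exceeds 1 in both experiments. An increase resembling the reference's cannot be separated from background.

General rises of roughly two- to fourfold are possible, but that guide rests on limited cell-counting evidence and may not carry over to lysates. The reference supplies the value for the system at hand.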